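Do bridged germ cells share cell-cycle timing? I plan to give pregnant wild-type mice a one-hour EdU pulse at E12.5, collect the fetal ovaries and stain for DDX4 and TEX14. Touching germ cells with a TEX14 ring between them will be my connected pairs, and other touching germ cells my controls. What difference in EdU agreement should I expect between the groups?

Best answer: Look at how a pair gets into your control group. It only has to lack a signal. When a probe recognises just one state of its target, everything in the other state is filed as negative. Something similar occurs on blots of the enzyme PTEN, where one oxidised form seems to vanish, probably because the antibody's binding site is hidden.

Your equivalent is a bridge that has formed but has yet to acquire TEX14. Those pairs will land among your controls. If bridges do promote synchrony, expect the difference to be diluted, and you might wrongly decide that they matter little.

TEX14 accumulates over time. It is on only about half of RacGAP-positive bridges at E12.5, although it reaches about 90% by E14.5. Add RacGAP, take optical sections no more than 0.5 µm apart, and assign pairs with TEX14 and EdU hidden. Check in three dimensions that each ring joins the two cells, because RacGAP also marks division remnants. Draw controls from pairs with no RacGAP path between them, even through other cells. Then split the bridged pairs by TEX14, counting patches as positive, to ask separately whether maturity affects synchrony.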